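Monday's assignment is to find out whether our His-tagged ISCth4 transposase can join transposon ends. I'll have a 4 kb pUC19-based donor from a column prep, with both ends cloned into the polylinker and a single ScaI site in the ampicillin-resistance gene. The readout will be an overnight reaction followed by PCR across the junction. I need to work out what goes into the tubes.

If I use that prep directly, I might wrongly blame the tag for an empty lane. Column-purified plasmid is largely supercoiled, and ISCth4 makes detectable junctions on linear donor but not on its supercoiled counterpart. Hindered DNA bending is one possible explanation, though I needn't settle that to proceed. My ScaI site lies well outside the ends, flanks and amplicon, so it suits the job. Since this is a different construct, I'll check that joining occurs by sequencing the expected PCR band. I'm digesting with ScaI first and adding transposase afterward.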